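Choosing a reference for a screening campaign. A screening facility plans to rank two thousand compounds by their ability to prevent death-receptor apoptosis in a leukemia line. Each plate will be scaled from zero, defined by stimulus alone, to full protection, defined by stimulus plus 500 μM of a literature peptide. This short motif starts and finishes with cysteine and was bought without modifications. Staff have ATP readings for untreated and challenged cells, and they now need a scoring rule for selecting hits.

The words "without modifications" mean that the reference's terminal cysteines are uncapped. Published protection may belong to an acetylated, amidated peptide, even where only its sequence is printed. The free-ended version should be presumed toxic at 500 μM until tested.

Every score depends on this, because percent protection is 100 × (compound − stimulus)/(reference − stimulus). A reference that fails to rescue brings the denominator near zero, and one that adds damage makes it negative, reversing the ranking.

First compare the synthesis certificate with the original methods, and obtain the peptide capped at both ends. Reduce it before use and match reductant in the controls. Since the harm from free ends has not been well characterized, titrate both forms without stimulus over 10 to 600 μM under screening conditions. Accept only doses retaining about 90% or more of the blank-corrected untreated signal. Then confirm that the capped peptide, added with the stimulus, preserves ATP and membrane integrity. Until it passes, use unchallenged cells as the top of the scale.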